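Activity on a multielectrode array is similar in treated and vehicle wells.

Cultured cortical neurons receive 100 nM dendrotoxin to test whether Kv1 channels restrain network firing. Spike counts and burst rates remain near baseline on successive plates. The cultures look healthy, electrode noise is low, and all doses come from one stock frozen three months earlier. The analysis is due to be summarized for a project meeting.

Reporting that Kv1 channels are unimportant could mistake a weakened reagent for a property of the network. Properly frozen dendrotoxin may still lose potency within weeks, and every plate dosed from one stock inherits the same error.

1. Check the batch on an established responder, using the same dilution procedure and plasticware. For example, it should increase spontaneous inhibitory currents in Purkinje cells.
2. If it works, the earlier plates gain support. If it fails or cannot be checked, mark them inconclusive and rerun with newly dissolved, verified toxin. Failure today does not reveal when potency declined.
3. Log stock age for each plate and aim to stay under about four weeks. No established decay curve supports this figure, so include a positive control alongside the runs.
4. Require confidence intervals that exclude meaningful changes before accepting a null.

Arrays cannot measure voltage threshold. To assess intrinsic excitability, patch cells with fast synapses blocked and compare spikes at equal interspike voltage, because depolarization can obscure a decrease of only 1.5 to 4 mV.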